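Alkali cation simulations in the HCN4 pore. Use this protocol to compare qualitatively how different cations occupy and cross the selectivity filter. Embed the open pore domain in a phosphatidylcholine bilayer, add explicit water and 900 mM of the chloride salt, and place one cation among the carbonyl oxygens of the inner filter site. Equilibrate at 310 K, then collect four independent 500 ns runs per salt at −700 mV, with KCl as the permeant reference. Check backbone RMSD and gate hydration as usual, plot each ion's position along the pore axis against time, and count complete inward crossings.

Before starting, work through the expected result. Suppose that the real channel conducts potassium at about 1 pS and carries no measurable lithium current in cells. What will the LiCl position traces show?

I first need the potassium benchmark. A conductance of 1 pS at 700 mV gives 0.7 pA, or roughly two crossings per 500 ns and nine across four runs. High salt may raise that, but even the permeant ion will cross only occasionally.

Lithium in the bath can stay hydrated, pair with chloride, bind lipid headgroups or approach the pore. At 900 mM, plenty should remain available. The placed ion, however, has skipped the entry step. It can escape outward, move into the cavity or stay bound. Its small size favours tight coordination by carbonyl oxygens and retained water, so I expect it to stay and discourage followers. If it does leave inward, that is only a partial passage and should not count as a crossing.

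Could the extreme voltage create that trapping? The full drop supplies about 26 kT per charge and could shift the ion's position or distort nearby carbonyls. But an inward field generally lowers the barrier to inward escape. Artificial trapping would need a rearrangement strong enough to outweigh that push, so an occasional forced exit seems likelier.

I expect the LiCl traces to show a nearly flat line at or near the inner filter site, lasting much or all of each run. Other lithium ions will visit the mouth or cavity and retreat, with no complete inward crossings, or at most a rare one, against a handful for potassium. That supports qualitatively poor lithium permeation, although the counts cannot give a precise selectivity ratio.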